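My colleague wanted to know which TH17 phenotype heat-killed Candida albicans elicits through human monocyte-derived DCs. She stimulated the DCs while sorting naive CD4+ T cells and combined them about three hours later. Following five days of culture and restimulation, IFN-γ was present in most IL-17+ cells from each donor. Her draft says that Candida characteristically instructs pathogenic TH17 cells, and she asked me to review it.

The claim depends heavily on those three hours. Dectin-1 signaling induces IFN-β and then integrin β8, whose protein does not peak until about 16 h. Integrin αvβ8 and MMP14 release the active TGF-β that limits IFN-γ co-production. Her T cells probably began responding before it was available. This can turn a minority of co-producers into a large majority, and consistent donors offer no protection when all share one schedule.

I recommended the following work, giving priority to the first two steps.

1. Split each donor's DCs into unstimulated, 3 h and 48 h groups. Culture each 1:1 with naive T cells for five days and restimulate.
2. Supplement additional 3 h co-cultures with 20 ng/ml active TGF-β1. If its absence is responsible, expect co-producers to drop to about a fifth of IL-17+ cells.
3. Treat additional 48 h co-cultures with 5 µg/ml antibody against TGF-β receptor II. Co-producers should become the majority again.
4. Follow active TGF-β with reporter cells, including at T cell addition. An ELISA of acid-treated supernatant measures the total and would miss the change.
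5. Report overall IL-17+ frequency alongside double-positive cells divided by all IL-17+ cells.
6. Sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with IFNG, TBX21, IL1R1 and CXCL3. Even these cannot establish pathogenicity in vivo.

Should co-producers still dominate at 48 h, she should examine type I interferon, since either blocked signaling or excess IFN-β prevents TGF-β activation. The expected shifts come from one laboratory and few donors, and 48 h is not a proven optimum, so her reporter curve should guide the final timing.

For now, she can write that DCs primed for 3 h induced mainly IFN-γ+ TH17 cells, possibly because co-culture preceded TGF-β activation.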